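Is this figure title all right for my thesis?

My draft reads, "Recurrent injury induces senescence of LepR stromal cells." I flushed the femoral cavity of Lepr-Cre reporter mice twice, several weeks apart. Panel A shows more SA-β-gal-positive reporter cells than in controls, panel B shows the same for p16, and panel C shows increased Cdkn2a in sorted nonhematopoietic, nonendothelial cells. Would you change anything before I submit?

Yes, because those cells are probably mostly adipocytes. Reinjured stroma turns into fat that retains your reporter, and panel C samples a mixture that has lost most fat cells.

Co-stain both markers with perilipin and LepR, checking nuclei in z-stacks. Calculate each mouse's positive fraction separately for adipocytes and perilipin-negative LepR-positive stroma. Your title needs at least an increase over controls in the latter. Evidence here is sparse, so this check matters.

Meanwhile, write "Recurrent injury increases senescence-associated markers in Lepr-lineage cells," and mention adipocytes as the likely source.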